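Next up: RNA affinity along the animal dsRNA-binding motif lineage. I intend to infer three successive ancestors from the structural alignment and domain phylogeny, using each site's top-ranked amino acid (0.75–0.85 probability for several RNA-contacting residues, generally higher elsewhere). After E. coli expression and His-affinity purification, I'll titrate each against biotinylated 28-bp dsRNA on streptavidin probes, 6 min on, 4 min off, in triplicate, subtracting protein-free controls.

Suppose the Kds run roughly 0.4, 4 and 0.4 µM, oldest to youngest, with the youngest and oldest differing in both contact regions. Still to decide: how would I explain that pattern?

Each motif meets bacterial RNA during expression and lysis, and may still carry some after His purification. Explaining the dip would require roughly 90% of the middle ancestor to be blocked or, alternatively, unfolded while waiting. Carry-over should affect the tighter binders most, shrinking the difference, and these compact domains usually fold well. Once at the probe, a motif with micromolar affinity typically exchanges within seconds, so six minutes should suffice.

The molecule may also carry residues its ancestor lacked. Four sites at 0.8 probability give only a roughly 40% chance that all are correct, and one contact can be worth tenfold, about 1.4 kcal/mol. However, runner-up residues are usually chemically similar, and errors shared across nodes tend to shift affinities together. Erasing the dip needs a large error specific to the middle ancestor, or errors flattering both others. That is possible but less likely than a real change, and testing runner-up residues would check it.

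The likeliest explanation is that affinity fell about tenfold and was then regained through different substitutions. Because the oldest and youngest differ in both contact regions, this suggests a new route to similar affinity rather than simple reversal. Swapping each branch's contact substitutions between successive ancestors would identify those responsible.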